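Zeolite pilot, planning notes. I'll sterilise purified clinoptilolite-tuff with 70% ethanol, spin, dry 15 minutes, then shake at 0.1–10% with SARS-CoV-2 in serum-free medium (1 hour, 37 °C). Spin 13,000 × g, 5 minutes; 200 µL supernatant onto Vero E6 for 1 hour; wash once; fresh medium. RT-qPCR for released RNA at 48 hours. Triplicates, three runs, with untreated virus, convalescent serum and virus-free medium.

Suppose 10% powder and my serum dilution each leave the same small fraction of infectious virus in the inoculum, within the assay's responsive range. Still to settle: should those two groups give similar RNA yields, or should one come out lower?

Let's start with what the PCR counts, which is viral RNA in the medium at 48 hours, infectious or not. Equal infectious doses should produce similar amounts unless something else travels with the inoculum and either changes growth or contributes RNA.

Could the mineral supernatant make the cells poorer hosts? It might contain fine particles, some ethanol left after brief drying, and altered calcium or potassium levels from ion exchange. However, the spin clears all but the finest material, and the cells meet that liquid for only an hour before spending two days in fresh medium. To shift the yield severalfold, we would need lasting injury from that short exposure, which is unlikely. If the powder did nothing to the virus, we would expect yields close to the untreated control. Exposing cells to virus-free powder supernatant just before infection would check this directly.

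Could leftover antibody hold back later rounds in the serum wells? Removing the inoculum, washing and refeeding should dilute it by roughly a hundredfold to a thousandfold or more. We started with a dilution that already let some virus through, so the remainder should do little to stop spread.

Then we have the input RNA. Neutralised virions stay in the serum inoculum, whereas adsorbed virions leave with the pellet, so the serum wells could begin with more background. But the same wash removes most of it, and the surviving virus multiplies by orders of magnitude in Vero E6. That difference would matter near complete neutralisation, whereas we have stipulated survival within the responsive range.

We should therefore expect similar RNA yields from the two groups, both below untreated virus, with neither systematically lower. The yields will reflect the infectious virus left in each inoculum, whether the powder removed the rest or inactivated it.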